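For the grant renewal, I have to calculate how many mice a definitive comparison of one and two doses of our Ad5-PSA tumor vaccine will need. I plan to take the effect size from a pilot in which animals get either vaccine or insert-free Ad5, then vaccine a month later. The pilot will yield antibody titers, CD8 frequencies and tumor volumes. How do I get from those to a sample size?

That pilot would probably leave me underpowered. Ad5 pre-exposure usually suppresses mouse antibody and CD8 responses to a subsequent Ad5 vaccine, widening the apparent gap. I need a buffer-then-vaccine arm.

The effect isn't consistent across labs, and antibodies sometimes rise, so I'll check insert-free against buffer pretreatment for titers, CD8 cells and tumors in turn. For 80% power at two-sided 5%, each group needs roughly 16 × (SD/difference)² mice. I'll take that difference from two doses versus buffer-then-vaccine.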